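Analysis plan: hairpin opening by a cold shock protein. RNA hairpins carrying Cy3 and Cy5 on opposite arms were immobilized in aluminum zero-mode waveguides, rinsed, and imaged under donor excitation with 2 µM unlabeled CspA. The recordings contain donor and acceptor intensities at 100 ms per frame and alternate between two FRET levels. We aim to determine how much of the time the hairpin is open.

Efficiency thresholds become unreliable in waveguides when acceptor-labeled protein adsorbs to the surface, adding acceptor light without dimming the donor. Here the protein carries no dye, so any that adsorbs contributes no such signal. We will therefore use ordinary FRET classification.

After correcting background and bleed-through and excluding blinks and bleaching of either dye, we will calculate E = A/(A + D) from acceptor and donor intensities. Frames below the midpoint between the two efficiency peaks will count as open, and we will report their share for each molecule.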